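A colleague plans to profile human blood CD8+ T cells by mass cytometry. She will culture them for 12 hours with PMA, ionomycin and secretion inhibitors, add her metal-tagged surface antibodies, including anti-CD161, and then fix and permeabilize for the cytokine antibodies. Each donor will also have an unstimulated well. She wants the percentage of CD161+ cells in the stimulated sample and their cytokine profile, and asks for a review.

This stimulation lowers the surface CD161+ fraction, so her plan will miss cells that began positive. Staining after permeabilization finds more positives, but the evidence is slim and she must test it with her own reagents. She should split each donor's stimulated and unstimulated wells, staining CD161 before fixation in one half and after permeabilization in the other. If surface frequency holds, her plan stands. If it drops, and later staining narrows the stimulated-unstimulated gap while normally negative cells stay negative, she should switch and report combined surface and intracellular CD161. Otherwise, she should measure CD161 before stimulating.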